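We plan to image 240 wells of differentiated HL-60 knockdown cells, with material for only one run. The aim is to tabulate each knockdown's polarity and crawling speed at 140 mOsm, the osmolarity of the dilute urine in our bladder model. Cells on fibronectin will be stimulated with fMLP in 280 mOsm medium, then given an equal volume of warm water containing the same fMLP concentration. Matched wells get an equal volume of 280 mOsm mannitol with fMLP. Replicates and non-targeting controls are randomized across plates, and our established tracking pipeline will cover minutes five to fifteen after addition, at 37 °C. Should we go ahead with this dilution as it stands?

Mixing equal volumes of 280 mOsm medium and water gives you 140 mOsm, and including fMLP in the water keeps the stimulus constant. The water also halves everything else, including calcium, magnesium, glucose, buffer and any serum. Lower divalent cations could weaken integrin adhesion to fibronectin, and halving bicarbonate at fixed CO₂ would lower the pH by about 0.3 units. However, your mannitol addition dilutes all of these equally, so the difference between the arms still isolates osmolarity. Half-strength medium should also retain enough cations and glucose to support fifteen minutes of crawling.

Mannitol itself could matter if it entered the cells or acted on them. It is effectively impermeant on this timescale and is not a useful fuel. It does scavenge hydroxyl radicals, but fMLP-driven polarity and crawling don't depend appreciably on extracellular hydroxyl radicals, and the viscosity increase at about 140 mM is trivial for a crawling cell.

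The addition briefly exposes cells to flow and to pockets of more dilute fluid. Both arms receive the same flow, the liquid is warm, and ordinary mixing should be complete well before tracking starts. A twofold dilution will swell the cells, but neutrophil-like cells have enough membrane reserve that widespread lysis is unlikely. Volume regulation will probably still be under way during minutes five to fifteen, and some knockdowns may alter it. That is part of their behaviour at 140 mOsm, which is what you want to tabulate, and the values will describe that early window. Randomized replicates and non-targeting controls take care of plate differences.

I see little risk that the dilution will distort your table or waste the single run, so go ahead as it stands.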